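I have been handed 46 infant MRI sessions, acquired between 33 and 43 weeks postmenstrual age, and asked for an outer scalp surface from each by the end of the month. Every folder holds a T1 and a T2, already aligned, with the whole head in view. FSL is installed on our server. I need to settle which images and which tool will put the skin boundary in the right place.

My instinct is to give Betsurf everything, but adding T2 can almost double average scalp error in neonates. I will start by thresholding T1, maximising w0 × w1 × (m0 − m1)² for the two classes' voxel fractions w and mean intensities m, then filling in three planes and keeping the outermost voxel layer. T1-only Betsurf will be my comparator, though I expect similar averages and larger worst misses from it. Support for this is narrow, so I will check both against hand tracings and leave T2 out unless it proves useful here.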